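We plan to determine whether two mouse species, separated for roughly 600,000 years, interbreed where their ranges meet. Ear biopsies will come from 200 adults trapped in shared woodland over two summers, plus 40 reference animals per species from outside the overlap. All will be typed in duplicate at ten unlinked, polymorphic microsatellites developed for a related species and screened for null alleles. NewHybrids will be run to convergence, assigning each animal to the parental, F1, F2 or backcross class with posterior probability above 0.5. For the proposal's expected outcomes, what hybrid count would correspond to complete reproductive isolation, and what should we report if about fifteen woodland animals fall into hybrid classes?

If the species never produce offspring together, there are no true hybrids, but your count will be of animals assigned to hybrid classes, which also includes errors. Duplicate typing and null allele screening remove much of the laboratory error, and convergence makes the posteriors stable. None of these ensures that the markers can distinguish the classes.

Species separated for 600,000 years can share many microsatellite alleles through ancestral polymorphism and recurrent mutation to the same length. Ten fully diagnostic loci would separate parentals from recent hybrids well, but yours are only known to be polymorphic. A pure animal carrying several alleles commoner in the other species can therefore resemble a backcross, and a threshold of 0.5 accepts that assignment when it is barely favoured. Fifteen of 200 is 7.5%, an error rate that weakly differentiated markers could plausibly produce. Whether yours would depends on allele frequencies you have not yet measured.

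Your reference animals supply those frequencies, but their own correct assignment would be optimistic evidence, since they help define the parental groups. Use them to simulate many samples of 200 purebred animals, allowing for uncertainty in the frequencies, along with samples containing known F1s, F2s and backcrosses, and analyse these exactly as planned. That gives both the count expected without interbreeding and your power to detect it. Do this before typing the woodland animals, and move to a larger panel of diagnostic SNPs if parentals and backcrosses overlap.

The proposal should therefore give no fixed count for complete isolation. It predicts a count within the simulated false positive range, and even zero would not exclude rare hybridization. Report fifteen as putative hybrids, with their classes and posteriors, against that range. A clear excess, especially of strongly supported F1s, would support interbreeding, but without the calibration you run a real risk of reporting hybridization between fully isolated species.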